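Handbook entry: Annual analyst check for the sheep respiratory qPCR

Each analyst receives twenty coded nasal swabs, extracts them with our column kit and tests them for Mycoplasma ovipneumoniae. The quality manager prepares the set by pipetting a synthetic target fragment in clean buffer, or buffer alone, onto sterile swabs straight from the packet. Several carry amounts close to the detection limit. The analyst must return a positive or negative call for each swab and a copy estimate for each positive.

1. Confirm what is on the swabs before choosing the template strength. Swabs taken from a sheep's nose collect mucus, debris and host cells, and their extracts can suppress qPCR enough that a 1:10 dilution detects more positives. These swabs have never touched an animal, so that source of inhibition is absent.

2. Extract as usual, including the dry spin, because leftover wash ethanol can impair any reaction.

3. Load the eluate undiluted at the standard volume. With no inhibition to relieve, a tenfold dilution would only cost about 3.3 cycles and could lose the swabs near the detection limit.

4. Include the standard curve, an extraction blank and a no-template control. These show that the run worked and help reveal contamination.

5. Call a swab positive when it amplifies with the correct melt peak, since the dye also reports primer dimers.

6. Read copies per reaction directly from the curve, and multiply by the elution volume divided by the template volume to obtain copies recovered per swab. No further correction is needed.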